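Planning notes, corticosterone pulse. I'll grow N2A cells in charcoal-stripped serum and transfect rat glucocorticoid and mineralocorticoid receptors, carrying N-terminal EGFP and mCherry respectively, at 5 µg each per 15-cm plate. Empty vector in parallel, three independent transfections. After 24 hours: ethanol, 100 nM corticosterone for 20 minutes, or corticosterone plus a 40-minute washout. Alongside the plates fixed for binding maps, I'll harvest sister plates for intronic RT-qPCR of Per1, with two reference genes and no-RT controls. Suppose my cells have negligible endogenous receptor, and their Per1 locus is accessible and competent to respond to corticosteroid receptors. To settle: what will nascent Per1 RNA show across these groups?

Let's follow a transfected cell. After a day in stripped serum, it holds both receptors, largely unliganded and bound to chaperones. We might wonder whether the fluorescent proteins obstruct them, but N-terminal fusions leave the DNA-binding and hormone-binding domains intact and generally remain active. They would have to nearly disable both abundant receptors to erase induction, so at most we expect a change in amplitude.

Now we add corticosterone. Within minutes both receptors bind it, accumulate in the nucleus and engage Per1. Polymerase travels roughly two to three kilobases per minute, so by 20 minutes this compact gene is producing plenty of new intronic RNA.

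Then we wash. GR loses hormone and leaves chromatin over roughly 10 to 20 minutes, while existing introns are spliced and degraded within minutes. Has the cell really returned to rest after 40? Probably not entirely, because MR holds corticosterone longer, and even 1% carryover gives 1 nM, enough to occupy much of it. To prevent a decline, however, MR would have to sustain the whole response alone, and it is usually the weaker activator. Thorough warm washes will limit this tail.

We therefore expect low nascent Per1 with ethanol, a clear rise after 20 minutes of corticosterone, and a substantial fall towards baseline after washout, possibly with some residual elevation from MR. Empty-vector cells should stay near baseline under all three treatments.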